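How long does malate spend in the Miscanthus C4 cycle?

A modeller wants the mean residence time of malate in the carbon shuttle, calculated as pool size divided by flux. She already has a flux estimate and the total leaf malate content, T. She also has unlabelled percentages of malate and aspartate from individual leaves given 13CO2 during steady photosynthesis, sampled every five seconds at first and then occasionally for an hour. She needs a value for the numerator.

Suppose a fraction f of malate is photosynthetic, a fraction s labels slowly, and the remainder is inert. If F and S are the unlabelled percentages of the first two pools, the measured unlabelled percentage is

M = fF + sS + 100(1 − f − s).

At long times, F and S approach zero, so 100 − M approaches 100(f + s). The plateau thus bounds f from above, and using it inflates residence time by (f + s)/f.

During the first 20 s, however, S stays near 100. Aspartate arises from the same oxaloacetate and is nearly all active, so its unlabelled percentage, A, approximates F. Substitution gives

M ≈ 100(1 − f) + fA.

Therefore, regress M on A across individual 0–20 s samples. With intercept a, the active percentage is 100 − a, and residence time is T × (100 − a)/100 divided by flux. Carry the intercept's confidence interval through.

Slower turnover of malate than aspartate makes this an underestimate, while inactive aspartate does the reverse. The three-pool picture is unconfirmed and laboratories' results conflict, so compare plateau and regression values to see whether s matters in your leaves.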